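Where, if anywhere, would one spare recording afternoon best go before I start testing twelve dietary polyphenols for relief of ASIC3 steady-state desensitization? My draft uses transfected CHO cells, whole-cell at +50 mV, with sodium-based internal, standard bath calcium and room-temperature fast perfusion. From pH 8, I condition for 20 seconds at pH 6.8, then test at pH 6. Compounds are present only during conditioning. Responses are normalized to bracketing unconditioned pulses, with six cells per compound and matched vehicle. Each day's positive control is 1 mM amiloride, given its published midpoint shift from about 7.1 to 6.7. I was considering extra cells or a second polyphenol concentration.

Conditioning at pH 6.8 sits about 0.3 units below the untreated midpoint, and ASIC3 desensitization is steep, so vehicle responses should be small. A shift to 6.7 would restore more than half the current. Six cells should resolve anything approaching that, and the bracketing pulses take care of rundown. Extra cells would buy little, while a second concentration is easier to choose once there are hits.

But under what conditions does amiloride produce that shift? ASIC recordings are usually made at negative potentials, around −60 mV, and the quoted midpoints probably were too. Amiloride is mostly cationic at these pH values and binds in the pore, within the membrane field. A negative interior draws it in, whereas +50 mV opposes its entry.

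Does that matter for desensitization, as distinct from block? If amiloride acts through the extracellular proton-sensing domain, the shift could survive depolarization, and weaker block might even help. If it acts by occupying the pore and hindering desensitization, much of the shift could disappear. A millimolar dose might compensate for lost affinity, but the midpoints alone cannot establish that. With conditioning fixed at 6.8, even a partial loss could leave the control looking much like vehicle, and there would be no way to validate a day of negative results.

The other conditions are less troubling. Sodium-based internal puts reversal near zero, giving adequate outward current at +50 mV. Calcium influences the midpoint but is constant across treatments, and fast washout limits block during the test pulse.

Spend the afternoon comparing vehicle and 1 mM amiloride at +50 and −60 mV, within the same few cells, using your exact conditioning sequence and bracketing pulses at each voltage. If relief is strong at +50 mV, run the screen as drafted. If it is strong only at −60 mV, move the screen there. If it appears at neither, hold the polyphenols until the conditioning pH has been recalibrated for your cells.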